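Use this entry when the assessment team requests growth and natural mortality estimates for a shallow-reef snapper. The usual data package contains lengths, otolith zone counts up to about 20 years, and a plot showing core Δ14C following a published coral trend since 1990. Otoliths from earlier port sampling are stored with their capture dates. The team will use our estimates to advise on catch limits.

These plots arise when someone converts zone counts to birth dates and overlays the core values on a coral record. That record may come from one colony, which can read above local fish despite an excellent fit or a nearby river. Agreement then means the ages are too low, which tends to inflate growth and mortality estimates.

1. Confirm that juveniles live in the water the reference represents, because estuarine, deep or upwelling nurseries can deplete cores. An unknown nursery makes the check inconclusive.
2. Measure 25 to 30 archived otolith edges from several sites over three decades. Regress Δ14C on formation midpoint to obtain a reference independent of the counts.
3. Compare slope and level with the coral, since the offset's sign cannot be guessed. Age error is about −(coral Δ14C − edge Δ14C)/|slope|.
4. Sum squared core residuals from the edge line for age shifts of −3 to +3 years. A minimum at a positive shift signals underageing, so re-examine the sections.
5. Only then estimate growth and mortality. Carry nearly tied shifts forward as alternatives, because a one-year bias may remain.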